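Proline substitutions are meant to hold the herpes surface protein gB in its resting shape for imaging, by breaking a straight helix that its spent shape needs. But the resting shape has that straight helix too, which is probably why the mutants settle into an open intermediate.

My takeaway is that an edit hits everything that relies on the edited part.

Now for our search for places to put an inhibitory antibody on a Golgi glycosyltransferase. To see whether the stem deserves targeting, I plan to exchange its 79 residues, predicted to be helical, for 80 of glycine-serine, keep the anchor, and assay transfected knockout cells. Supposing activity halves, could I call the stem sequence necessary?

I would be resting a claim on one sweeping substitution. Such changes disturb several properties, and the intended one collects all the blame. As the prolines affect two shapes, my linker alters both sequence and reach: a helix spans about 1.5 Å per residue, an extended chain about 3.5 Å. I could end up targeting a dispensable sequence.

So no, because matching the count doesn't control length. Linkers can be too long as well as too short, possibly through misfolding, and one half as long can keep full activity, though the evidence covers only one enzyme. I'll order 4, 44 and 80 residues, compare activity per unit of enzyme with wild type, and judge the sequence by whichever does best.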